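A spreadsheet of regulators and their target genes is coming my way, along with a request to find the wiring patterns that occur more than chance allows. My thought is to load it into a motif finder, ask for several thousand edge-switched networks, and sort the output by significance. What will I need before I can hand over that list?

I need to know whether the list survives a change of seed. With directed transcription factor networks, even 10,000 samples can give a visibly different histogram next time, moving a z-score p-value by many orders of magnitude. So I'll budget for four runs of 10,000, with identical input and each node's incoming, outgoing and two-way degrees preserved.

I also need to know what the finder tests. Count is the number of occurrences, while concentration divides that by all connected subgraphs of the same size. One can rise as the other falls. Saving every sample's counts lets me test both.

Then I'll line up the histograms, means, standard deviations and verdicts. My p-values will be the fraction of samples at or above the real value, resolving to about 0.0001, because I can't assume normal tails. If runs clash, correlated samples are probably responsible, so I'll try more switches between samples and compare afresh.

I'll hand over labeled count and concentration ranges for each pattern, and list those that keep clashing as unresolved.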